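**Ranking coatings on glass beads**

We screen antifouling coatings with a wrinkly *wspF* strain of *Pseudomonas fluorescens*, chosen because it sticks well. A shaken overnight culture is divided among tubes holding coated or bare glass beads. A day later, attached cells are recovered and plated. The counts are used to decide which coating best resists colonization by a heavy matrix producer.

1. Plate the starter and score colony shapes, because smooth variants can spread during one overnight.
2. Tally smooth and wrinkly colonies from every bead, since attached populations can contain both.
3. Compare smooth / (smooth + wrinkly) before and after exposure to distinguish what you added from what changed in the tube.
4. Report wrinkly counts beside totals. If a third are smooth, the total overstates wrinkly counts 1.5-fold.

A minority that large is plausible, but it is unestablished for coated glass, so check each surface.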